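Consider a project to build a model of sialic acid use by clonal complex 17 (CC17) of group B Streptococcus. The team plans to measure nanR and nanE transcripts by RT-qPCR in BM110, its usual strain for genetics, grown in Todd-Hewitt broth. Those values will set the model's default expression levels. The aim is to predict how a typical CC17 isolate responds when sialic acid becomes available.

The most consequential choice is the strain that supplies the defaults. About 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that blocks incoming plasmids and raises nanR mRNA by methylating a site just before the start codon. BM110 lacks it. A model based on BM110 would assign the minority's low nanR level to the whole lineage, however many replicates were measured.

Obtain the inputs as follows.

1. Determine carriage. Screen the proposed reference and the isolates to be modeled by PCR or assembly search, with COH1 as the positive control.

2. Confirm activity. Digest genomic DNA with Cfr13I for 1 h at 37°C, and run it on a gel beside undigested DNA. BM110 DNA is cut, whereas DNA methylated by SagCOH1II is protected.

3. Culture COH1, other carriers and any noncarriers under the conditions to be modeled, including medium with and without 2 mM sialic acid. Harvest at matched OD600.

4. Calculate ΔCt = Ct(target) − Ct(gyrA) for each sample. Subtract the ΔCt of COH1 in the same condition to obtain ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt).

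5. Compare carriers with noncarriers, and keep separate parameters wherever they differ.

The supplement in step 3 matters because plain medium hides downstream effects. In unsupplemented broth, deleting SagCOH1II from COH1 alters only nanR and one gene in the system's own operon. With 2 mM sialic acid, that mutant grows less than its parent in broth and expresses less nanE during infection of VK2 vaginal epithelial cells. These defects are not established for BM110, so any growth or nanE parameters for that strain must come from its own measurements.

Set the CC17 defaults from a confirmed carrier, with COH1 as the first choice, and enter BM110 as a separate noncarrier case.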